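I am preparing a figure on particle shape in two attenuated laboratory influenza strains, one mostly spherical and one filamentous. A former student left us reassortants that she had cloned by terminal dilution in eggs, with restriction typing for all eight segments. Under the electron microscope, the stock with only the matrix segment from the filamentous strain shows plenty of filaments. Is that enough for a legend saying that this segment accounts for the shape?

For now, write "implicates", with mixture and mutation unexcluded. An egg can receive several particles, and restriction typing can miss a second population large enough for routine sequencing to detect. Egg-passaged reassortants also often carry amino acid changes.

Have the photographed passage and both parental stocks sequenced in full. Search each segment's traces for overlapping parental peaks, and record any new differences. Afterwards, re-purify through plaques, and genotype and photograph several subclones. Add a reassortant from another cross, because siblings share mutations. Strengthen the legend once filaments reliably follow the matrix segment.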